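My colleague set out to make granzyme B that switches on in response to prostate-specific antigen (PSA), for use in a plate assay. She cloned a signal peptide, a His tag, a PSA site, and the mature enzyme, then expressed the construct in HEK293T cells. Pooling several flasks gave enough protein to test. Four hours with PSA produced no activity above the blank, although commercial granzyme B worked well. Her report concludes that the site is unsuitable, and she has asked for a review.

Poor yield and absent activity appear together here, in a construct with no acidic propeptide ahead of the site. That combination puts the scaffold under suspicion, so rejecting the site is premature. Trypsinogen's acidic, enterokinase-cleavable segment is foreign to granzyme B, yet adding it can turn an apparently dead construct into a usable one.

She should build signal peptide, acidic segment, the same PSA site, and mature granzyme B, with cleavage exposing the exact mature N-terminus. She should also move the tag to the C-terminus and make a matched control lacking only the segment. That control matters because the evidence is limited and does not cleanly separate the segment's effect from tag placement.

For each version, she should report yield and activity per milligram separately. Incubations with and without PSA should extend to about a day, since granzyme activation can be slow. Activated Vmax divided by untreated Vmax gives the signal window, while an immunoblot and N-terminal sequencing establish correct processing. The finished assay will need samples free of enterokinase.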